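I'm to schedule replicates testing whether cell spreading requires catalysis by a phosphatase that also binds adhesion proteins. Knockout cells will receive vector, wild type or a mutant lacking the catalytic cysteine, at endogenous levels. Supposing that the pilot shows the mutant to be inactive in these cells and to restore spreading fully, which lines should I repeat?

Overexpression would be the usual objection, but both proteins will be at native levels.

I am relying on one substitution, though, and an alteration can break more than its target. HIV integrase mutants that lose RNA binding also lose a host partner, so their defects can't be pinned on RNA. Likewise, nuclease-dead RNase L R667A fails to restrain migration although another inactive variant, Y312A, succeeds. A failed rescue would therefore call for mutants disabled by different routes.

But that mistake needs a defect to misattribute, and my mutant would rescue. Whatever else it had lost, cells would be spreading without its catalysis. I'll keep the same three lines, run them together on three separate days, and analyse each day as one replicate.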